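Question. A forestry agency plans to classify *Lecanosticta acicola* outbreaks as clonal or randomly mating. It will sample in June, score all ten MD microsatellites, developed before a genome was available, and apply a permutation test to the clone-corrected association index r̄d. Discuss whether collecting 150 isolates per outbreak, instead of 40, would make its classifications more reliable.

Model answer. The test assumes independent measurements, but these were chosen without knowledge of their positions. Replication reduces chance error while preserving any dependence built into the measurements, so an artefact becomes easier to declare significant.

Markers covering the same DNA are inherited together, yet permuted separately. They raise r̄d even under random mating, so with 150 isolates a freely recombining outbreak is more likely to be labelled clonal.

The *L. acicola* assembly places MD11 within MD1 and shows MD6 overlapping MD10, leaving at most eight independent loci. Before paying for more isolates, the agency should retain the more reliably scored marker of each pair and the remaining six. It should then redefine genotypes, clone-correct and test with 999 permutations, basing its sample size on those eight markers.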